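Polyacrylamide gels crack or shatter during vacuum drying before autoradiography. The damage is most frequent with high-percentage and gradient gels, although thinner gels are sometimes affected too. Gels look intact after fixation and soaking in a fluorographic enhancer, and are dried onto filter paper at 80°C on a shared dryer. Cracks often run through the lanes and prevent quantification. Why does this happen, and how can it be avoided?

The likeliest cause is loss of vacuum before the gel is completely dry. A partly dried gel is under shrinkage stress and shatters when the pressure holding it flat is released. High-percentage and gradient gels are especially vulnerable, and on a shared dryer someone may be lifting the cover or opening the same vacuum line.

Reserve the dryer, empty the trap, check the seal, and dry a spare gel while watching the gauge. Apply vacuum before heat, allow about two hours, and let the gel cool under vacuum. While the heat is on, a gel that feels cooler than its surroundings is still wet.

If it cracks under a steady vacuum, reduce the stress. Dry at 60°C for three to four hours, use 0.75 mm gels, and roll out bubbles between gel, wet paper and plastic wrap. Include 1 to 3% glycerol in the last aqueous soak if your enhancer permits, as much more leaves gels sticky. Check the enhancer instructions too, since some require a water step before drying.

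For an irreplaceable sample, transfer the proteins from an unfixed gel to PVDF, air-dry the membrane, and expose it directly to a phosphor screen.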